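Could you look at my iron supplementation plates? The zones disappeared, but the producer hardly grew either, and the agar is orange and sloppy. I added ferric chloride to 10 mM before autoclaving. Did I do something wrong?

Yes, 10 mM is about 100 times the usual dose. Ferric chloride acidifies the medium, so autoclaving hydrolysed the agar, while iron hydroxides turned it orange. Acid and excess iron probably stunted the producer, so the missing zones tell you nothing yet.

1. Make fresh 100 mM ferric chloride (27 mg/mL hexahydrate) in 10 mM HCl and filter sterilise it.
2. Add it to autoclaved agar at 50 to 55 °C to give 0, 10, 50 and 100 µM, matching the acid throughout.
3. Check the pH and confirm that both strains grow normally alone.

If zones now shrink while the producer grows well, that supports siderophore competition or an iron-repressed antibiotic. If they persist, try 200 µM before concluding that inhibition is independent of iron.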